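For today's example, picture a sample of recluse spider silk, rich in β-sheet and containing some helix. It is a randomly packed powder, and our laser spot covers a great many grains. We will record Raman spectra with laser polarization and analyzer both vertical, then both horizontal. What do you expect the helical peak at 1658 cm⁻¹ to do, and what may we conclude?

The customary reading is that equal heights mean no net orientation. Its weakness is that opposing contributions or particular tilts can also produce equal heights. That matters in intact recluse ribbons, where helical amide I can be unpolarized while the bands at 1266 and 1416 cm⁻¹ are polarized. With a ribbon, you would inspect those bands before saying anything about helix orientation.

Now look at what is under our laser. We are averaging over many grains that point in every direction. Whatever order exists inside one grain, the sample has no common axis, so there is no net alignment for amide I to miss.

Go ahead and fit both spectra with shared peak positions, widths and shapes. Subtract the horizontal height from the vertical height, and divide by their sum. Expect a value near zero, for the β-sheet component as well as the helical one. You can also use this orientation-averaged amide I fit to estimate total β-sheet content. When the heights match, conclude that the powder has no net orientation.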